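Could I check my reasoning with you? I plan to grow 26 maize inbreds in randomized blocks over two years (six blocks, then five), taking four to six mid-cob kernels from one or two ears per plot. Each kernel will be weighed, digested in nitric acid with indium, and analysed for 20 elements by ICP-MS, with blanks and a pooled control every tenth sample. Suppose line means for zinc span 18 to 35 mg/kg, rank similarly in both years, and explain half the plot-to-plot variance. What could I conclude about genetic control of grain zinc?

You could conclude that grain zinc is under substantial genetic control among these inbreds, with a broad-sense heritability of about 0.5 on a single-plot basis under your field conditions.

The range is nearly twofold, and randomization across eleven blocks makes it very unlikely that the high lines simply landed on better soil. Similar rankings in both years suggest that line-by-year interaction is modest. I did wonder whether four to six kernels can represent a plot, but sampling noise goes into the residual, so it would lower your heritability estimate, and you still have half the variance attributable to lines. Averaged over eleven plots, the line means should be quite reliable, with a heritability of up to roughly 0.9, depending on that interaction.

I'd get the final figure from a mixed model with line, year, line-by-year and block within year. It won't tell you how many genes are involved, but your high and low lines would be sensible parents for a mapping cross.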